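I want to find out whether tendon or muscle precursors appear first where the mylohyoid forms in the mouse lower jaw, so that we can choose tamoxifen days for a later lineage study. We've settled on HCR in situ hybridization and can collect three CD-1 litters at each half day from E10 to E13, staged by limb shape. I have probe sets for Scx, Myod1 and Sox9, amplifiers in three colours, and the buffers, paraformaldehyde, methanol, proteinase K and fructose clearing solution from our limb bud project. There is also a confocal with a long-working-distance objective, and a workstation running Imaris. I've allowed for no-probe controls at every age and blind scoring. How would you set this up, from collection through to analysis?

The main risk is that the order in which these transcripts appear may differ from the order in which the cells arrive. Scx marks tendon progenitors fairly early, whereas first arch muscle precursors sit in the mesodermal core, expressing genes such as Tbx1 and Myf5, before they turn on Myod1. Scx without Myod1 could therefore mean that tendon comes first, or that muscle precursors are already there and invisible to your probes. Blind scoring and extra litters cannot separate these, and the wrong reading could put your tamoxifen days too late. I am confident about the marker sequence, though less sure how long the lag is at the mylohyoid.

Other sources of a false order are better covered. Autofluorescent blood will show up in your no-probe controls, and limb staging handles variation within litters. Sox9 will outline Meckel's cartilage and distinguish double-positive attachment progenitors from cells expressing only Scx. False absence is still uncontrolled, though. Would bright staining nearby prove that a barely expressed transcript was detectable here? It would not, so the negative stages need a more sensitive preparation. One could not predict which marker suffers, but experimental evidence, though limited, suggests that whole mounts tend to lose early jaw Scx, making muscle seem about a day ahead. Sectioning a supposedly negative stage is the quick way to reveal this.

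Base the whole comparison on serial fresh-frozen sections. After limb staging, freeze heads unfixed in OCT, cut at 12–20 µm, and fix the slides for 15 minutes in cold 4% paraformaldehyde. Follow with ethanol, PBS and hybridization, omitting proteinase K. Pool Myf5 with Myod1 to cover the marker lag, and give Scx the far-red channel. Image at constant settings and score the mylohyoid territory blind against no-probe sections across litters. Bracket each earliest detection with tamoxifen, claiming no order if the two coincide and only an upper bound if E10 is positive.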